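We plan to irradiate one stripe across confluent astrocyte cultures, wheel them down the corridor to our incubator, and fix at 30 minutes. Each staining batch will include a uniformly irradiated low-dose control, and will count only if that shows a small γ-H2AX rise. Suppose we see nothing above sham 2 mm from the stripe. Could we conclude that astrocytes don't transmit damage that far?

Most people would question the stain's sensitivity, but your low-dose control covers that. I'd look at the corridor, where the liquid gets shaken while the cells may be signalling through it. When neighbours hand on a message by each secreting a little more, shaking can thin it out until the handover fails.

In brain endothelial monolayers, limited evidence indicates that moving dishes lowers bystander damage millimetres away, probably for this reason. Astrocytes also propagate calcium signals using released ATP, so I would suspect the same loss, though it isn't established for them. Your negative could reflect the trolley ride, and shams have no such signal with which to reveal its disappearance.

Before concluding anything, leave one set warm and motionless at the irradiator, with medium unchanged, until fixation. Wheel a second set as planned, give each its own shams, and fix both at 30 minutes. If transport is hiding a response, the stationary set should show the larger excess at 2 mm.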